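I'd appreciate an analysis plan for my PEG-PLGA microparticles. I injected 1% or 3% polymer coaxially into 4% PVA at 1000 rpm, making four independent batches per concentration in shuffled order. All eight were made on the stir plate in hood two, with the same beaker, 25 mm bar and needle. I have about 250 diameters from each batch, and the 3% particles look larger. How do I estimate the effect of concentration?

You can compare the two concentrations directly. A size comparison becomes ambiguous when each formulation is made on a different stirrer, because matching rpm settings can deliver different agitation. Your eight batches shared one plate, beaker, bar and needle, so that problem does not arise, and you need no additional runs.

Calculate the mean diameter of each batch and take its natural logarithm. This gives four values per concentration. The batch is your replicate, since particles from one bath share a preparation history.

Compare the two sets with Welch's t-test, and obtain the difference, 3% minus 1%, with its 95% confidence interval. Exponentiate the difference and both limits to express the result as a diameter ratio. Plot all eight batch means, and look through the images for rough or fused particles.

If the interval lies above one, report that raising polymer concentration enlarged the particles under your conditions. That is the expected direction. List the stirrer model, speed, bar and needle in your methods so that others can reproduce the setup.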